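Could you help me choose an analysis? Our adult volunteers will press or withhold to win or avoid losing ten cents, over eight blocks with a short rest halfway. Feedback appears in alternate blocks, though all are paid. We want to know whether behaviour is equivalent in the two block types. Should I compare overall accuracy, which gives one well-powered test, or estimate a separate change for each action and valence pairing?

You would be using a total to judge what happens when people lose sight of their results. That loss may weaken their sense of control, leaving cues more influential, or it may make them hesitant. Such shifts help wherever they suit the correct response and hurt elsewhere, so they can nearly cancel in an average.

In your task the cancelling happens mostly among loss cues, where pressing falls without feedback. Go-to-avoid gets worse, nogo-to-avoid gets better, and win trials move little. The total rises by perhaps two points, and you could wrongly declare the blocks equivalent.

Take your second option, and predict that withholding feedback will enlarge measured Pavlovian bias, by something like 40% on the modest evidence available. Calculate the four accuracies for each person and block, then add go-to-win minus go-to-avoid to nogo-to-avoid minus nogo-to-win. Compare block types with adjustment for block number. Report each condition's change and go minus nogo accuracy before offering a cause, since with go-to-win near ceiling, hesitancy alone could raise the score.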